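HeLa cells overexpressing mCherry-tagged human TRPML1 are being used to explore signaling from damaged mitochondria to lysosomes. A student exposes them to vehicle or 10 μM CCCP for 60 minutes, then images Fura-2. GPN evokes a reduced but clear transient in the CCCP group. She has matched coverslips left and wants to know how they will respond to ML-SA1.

**1. Which direction should she predict, and why?**

She should expect a taller peak. Predicting from content alone overlooks the ROS generated by CCCP, which persistently activate TRPML1. Release speed is approximately proportional to channel number × open probability × driving force, and the gain in opening can exceed the loss of stored Ca²⁺. This remains true with overexpression.

**2. How should she compare the probes?**

Each gets its own coverslips in Ca²⁺-free medium with 1 mM EGTA, and ML-SA1 must be below saturation. She calculates (treated peak − treated baseline)/(vehicle peak − vehicle baseline). A value below one for GPN and above one for ML-SA1 suggests a sensitized channel that leaks at rest. Two values below one would favor depletion without ruling out sensitization.

**3. What would strengthen that conclusion?**

Because GPN is an indirect gauge that can also mobilize ER Ca²⁺, she needs whole-endolysosome currents with fixed luminal composition. Basal current should rise, and 5 mM N-acetylcysteine or substitution of oxidant-insensitive zebrafish TRPML1.1 should largely prevent this. She should also examine lysosomal pH and immediate CCCP effects.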